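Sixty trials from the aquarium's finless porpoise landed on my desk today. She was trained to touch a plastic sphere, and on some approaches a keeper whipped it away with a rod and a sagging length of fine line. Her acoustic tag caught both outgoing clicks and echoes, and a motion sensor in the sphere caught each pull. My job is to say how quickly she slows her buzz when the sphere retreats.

What would tell her that it was leaving? It would have to be the echo. The sensor starts registering while the sag comes out of the line and the sphere twists round, when the echo should look much as before. If that takes around 100 ms and her reaction takes about the same, sensor onset would make her seem twice as slow.

So I'll line up the echo envelopes click by click into an echogram, with range equal to sound speed times delay over two. In trials with a clean V, I'll put zero at its lowest point, where the gap begins to grow. Her latency is the first subsequent 50 ms bin in which the proportion of lengthening click intervals beats chance, estimated by swapping buzz-start-to-zero delays between trials. The sensor's job is to tell me how hard the keeper pulled.

I can't prove she misses the twisting, but I can measure its duration and see whether echo level and slope stay steady. Should responses show up by zero, or the turns be rounded, I'll also count from the trace's first change of slope.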